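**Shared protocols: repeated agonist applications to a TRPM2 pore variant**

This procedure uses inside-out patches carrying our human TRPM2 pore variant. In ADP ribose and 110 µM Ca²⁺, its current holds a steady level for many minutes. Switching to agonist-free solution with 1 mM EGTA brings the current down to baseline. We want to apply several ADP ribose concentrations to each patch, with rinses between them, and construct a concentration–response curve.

Wild-type human TRPM2 inactivates and appears to retain Ca²⁺ through an EGTA rinse, so recovery requires picomolar levels. This variant holds a steady current and simply closes when agonists leave, so the ordinary rinse is sufficient.

1. Rinse in 1 mM EGTA until the current settles, to establish the baseline.
2. Apply each ADP ribose concentration at fixed Ca²⁺ until the response levels off, so that you measure steady activation.
3. Bracket tests with saturating applications to correct for drift.
4. Fit the normalized currents with the Hill equation to estimate the half-activating concentration.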